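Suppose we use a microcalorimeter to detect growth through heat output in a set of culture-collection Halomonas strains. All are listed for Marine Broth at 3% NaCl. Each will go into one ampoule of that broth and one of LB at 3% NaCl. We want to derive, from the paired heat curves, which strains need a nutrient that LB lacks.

The 3% is a low Marine Broth recommendation carried into LB. Growth heat requires both adequate nutrients and suitable salt, so its absence cannot identify which is lacking. If NaCl alone restores growth, the nutrients must have sufficed. Judged mainly by turbidity, 8% NaCl rescues about three quarters of such low-salt failures. That this carries over to ampoules is our assumed step, which final turbidity readings can check. Therefore load LB at 8% total NaCl, retry failures at 2%, and infer a nutrient requirement only when adding that nutrient restores growth.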